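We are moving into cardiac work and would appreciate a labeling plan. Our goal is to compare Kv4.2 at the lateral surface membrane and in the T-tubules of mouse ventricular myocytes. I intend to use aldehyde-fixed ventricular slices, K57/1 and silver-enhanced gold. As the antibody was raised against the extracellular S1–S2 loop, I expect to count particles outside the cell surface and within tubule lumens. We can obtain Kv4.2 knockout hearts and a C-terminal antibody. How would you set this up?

Let a pilot determine where you count. In aldehyde-fixed intercalated neurons of the rat and mouse amygdala, K57/1 gives specific labeling on the cytoplasmic side, contrary to the prediction from its immunogen. That behavior is not established for heart, so neither side can be taken for granted. If it does carry over, counting only external and luminal particles would throw away your signal.

1. Prepare wild-type and knockout slices together, and permeabilize them by cryoprotection and freeze-thawing so that reagents can reach both sides. A starting fixative, borrowed from brain, is 4% formaldehyde, 0.05% glutaraldehyde and 15% of a saturated picric acid solution.

2. Try K57/1 at 2.5 μg/ml and, on separate slices, the C-terminal antibody at 1.6 μg/ml. These concentrations work in amygdala and may need adjusting for muscle.

3. Photograph membranes cut cleanly in cross section. For both the lateral surface and the tubules, record cytoplasmic and extracellular particles separately, treating the lumen as extracellular. Express each count per length of membrane.

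4. Make the decisive comparison. Ask which K57/1 labeling goes away in knockout hearts and whether its distribution across the myocyte agrees with the C-terminal antibody's. Cytoplasmic gold that meets both requirements is specific and must be kept. Gold that persists in the knockout should not be counted as Kv4.2, even if it lies where you expected it.

5. If the specific signal is cytoplasmic, confirm the side on SDS-digested freeze-fracture replicas, inspecting both faces. Replicas do not share the penetration problems of slices, and cytoplasmic labeling corresponds to the P-face. Agreement would establish where the label lies, though it would not identify the epitope or show a different channel topology.

Then write down a counting rule for the side your controls support, and apply it unchanged to surface membrane and T-tubules in the main experiment.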